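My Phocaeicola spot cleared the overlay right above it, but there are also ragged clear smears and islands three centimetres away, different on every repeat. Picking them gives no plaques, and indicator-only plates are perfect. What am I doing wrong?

Possibly nothing. Some Phocaeicola peptide toxins penetrate agar poorly, and pouring the overlay seems to sweep them across the surface, leaving streaks and islands of real inhibition. That fits the changing pattern, lack of plaques and perfect controls, though shape alone doesn't prove it's a peptide. Live producer cells washing off the spot could look similar, so rule that out:

1. Dry the plates before spotting, and let the spots soak in fully, since surface moisture also spreads cells.
2. After growth, lift off the spot with a swab without smearing it.
3. Kill the remainder with chloroform vapour for 15 minutes in a fume hood, keeping the liquid in glass. Air for 30 minutes, then let the plates reduce in the chamber.
4. Pour the overlay at about 45 °C, gently from a marked edge, without swirling.

Run treated and untreated plates side by side, one spot per plate, plus one of each overlaid with sterile soft agar. Scattered growth in the untreated sterile overlay shows that the producer is travelling, and the treated one should stay blank. If the smears vanish while the central zone remains, you're done. If they persist without live cells, pour replicates from different sides. Smears that follow the flow point to displaced toxin, so score the strain as positive without measuring them.

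If cells still escape, grow the producer on a 0.22 µm membrane and peel it off before overlaying. You can also spot filtered supernatant onto a seeded lawn that has already set, using dilutions to compare potency, though weak activity may need concentrating.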